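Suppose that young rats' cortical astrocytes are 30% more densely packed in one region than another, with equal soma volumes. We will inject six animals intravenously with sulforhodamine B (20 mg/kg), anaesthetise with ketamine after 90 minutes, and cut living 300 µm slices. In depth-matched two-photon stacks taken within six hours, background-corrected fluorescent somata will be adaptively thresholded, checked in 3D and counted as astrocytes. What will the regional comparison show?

The measured ratio will match the true one if a similar fraction of astrocytes is detected in both regions and few other cells are counted. Intravenous sulforhodamine B labels cortical astrocytes well in young rats, and loading before slicing avoids the surface-to-depth gradient of bath staining.

The first possible error is labelling of other cells. This would not cancel exactly, because false counts add to the totals. If the true counts were 130 and 100, ten extra cells in each region would give 140 against 110, a difference of 27%. Erasing the difference would take about 30 more false cells per 100 astrocytes in the sparser region alone. Healthy neurons and microglia take up little of this dye, and oligodendrocyte precursors are unlikely to contribute on that scale. Mature oligodendrocytes can acquire sulforhodamine through gap junctions, but they are relatively sparse in young cortical grey matter. Damaged cells that admit dye lie mainly at the cut faces, which can be excluded.

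The second possibility is unequal detection, since regions may differ in vascular supply, dye uptake or light scattering. To hide the effect, detection in the denser region would have to be about 23% lower. That is unlikely when both regions are cortical, depths are matched, and adaptive thresholding tolerates moderate differences in brightness. Equal soma volumes remove a size bias, and 3D checking separates touching cells. Dye loss and slice swelling should affect both regions similarly, provided one is not always imaged later.

The comparison should therefore show roughly 30% more labelled somata per unit volume in the denser region, perhaps slightly less if a few other cells are included. Counting away from the cut surfaces and alternating the imaging order will protect that estimate, and the ratio within each animal will be more reliable than the absolute densities.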